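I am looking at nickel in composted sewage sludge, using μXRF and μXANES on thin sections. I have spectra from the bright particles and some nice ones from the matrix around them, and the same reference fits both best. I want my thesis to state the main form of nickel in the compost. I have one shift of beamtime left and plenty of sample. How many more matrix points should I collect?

Nice microbeam spectra require a fair amount of nickel, so your matrix points may be richer than most of the matrix. Their matching the particles reveals nothing about thinly dispersed nickel, which could be the largest pool and be bound differently. Collecting more of them repeats the same selection.

Spend the shift on bulk XANES of the same compost, prepared the same way. Compare that with your particle spectra, keeping references and energy calibration identical. If they agree, your interpretation is supported. If they differ, check for preparation effects and take the main form from the bulk.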